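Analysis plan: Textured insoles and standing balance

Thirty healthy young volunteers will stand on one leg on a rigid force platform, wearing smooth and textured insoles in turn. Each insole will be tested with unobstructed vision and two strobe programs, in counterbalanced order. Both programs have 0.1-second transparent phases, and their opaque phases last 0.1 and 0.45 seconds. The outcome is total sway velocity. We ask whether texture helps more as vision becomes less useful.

Visual condition will be categorical, because the program that blocks more vision also flickers more slowly and cannot be presumed more disruptive. Dividing opaque time by cycle length gives 50% and 82% occlusion, while the reciprocal of cycle length gives 5 and 1.8 Hz.

With smooth insoles, we expect sway to have plateaued by 50% occlusion. We will therefore compare the insole benefit under each program with the benefit under unobstructed vision, fitting no linear trend. Equal benefits under both programs will not be taken to show that texture's effect is independent of vision.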